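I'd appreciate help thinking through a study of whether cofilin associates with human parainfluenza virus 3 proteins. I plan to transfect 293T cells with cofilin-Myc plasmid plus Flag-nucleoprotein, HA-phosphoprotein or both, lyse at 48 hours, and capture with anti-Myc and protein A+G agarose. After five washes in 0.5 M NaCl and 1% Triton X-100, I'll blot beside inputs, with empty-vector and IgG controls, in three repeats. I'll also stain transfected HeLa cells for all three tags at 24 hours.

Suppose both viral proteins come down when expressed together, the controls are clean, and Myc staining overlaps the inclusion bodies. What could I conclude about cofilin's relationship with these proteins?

The first thing I'd weigh is whether tagged, overexpressed cofilin behaves like the cell's own. To mislead you, the tag would have to create a binding site, or the extra protein would have to drive an association that is negligible at normal levels. Myc is a short peptide with no particular reason to bind these proteins, and cofilin is already very abundant, so transfection probably raises its concentration by a modest factor. Recovery after five washes in 0.5 M salt and Triton also argues against loose, incidental sticking. An artefact is possible, but it is not the likeliest reading.

Nucleoprotein and phosphoprotein also form large assemblies that could settle with the beads or stick to them. That would have to account for most of your signal, yet it should happen equally in the empty-vector and IgG controls, which are clean. The overlap in HeLa cells adds evidence that the proteins meet before lysis, provided Myc staining is concentrated in the inclusions rather than simply spread across them.

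The remaining limit is what connects the proteins. Nucleoprotein binds both phosphoprotein and RNA, while cofilin binds actin, so recovering both viral proteins does not mean that cofilin touches each one. Bridging is quite plausible, but it would still be an association.

You could reasonably conclude that cofilin associates with the nucleoprotein–phosphoprotein complex and localises to its inclusion bodies in transfected cells. Your single transfections will refine this: if only one protein comes down alone, it is the likely link, and if neither does despite comparable inputs, the association probably depends on their assembly. Direct binding and a role in infection would remain untested. Staining endogenous cofilin in infected cells would be a natural extension, but your design supports the association as it stands.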